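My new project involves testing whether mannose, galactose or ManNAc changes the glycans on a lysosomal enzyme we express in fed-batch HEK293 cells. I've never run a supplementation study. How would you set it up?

I'd screen each sugar separately in shake flasks using your current fed-batch process. First decide which glycan change you want, since uptake of most lysosomal enzymes depends on mannose-6-phosphate (M6P), while sialylation mainly affects clearance.

These are reasonable starting doses:

- Try mannose at 5 and 20 mM. It may increase high mannose glycans, though not necessarily M6P.
- Try galactose at 5 and 20 mM for galactosylation.
- Try ManNAc at 5 and 20 mM for sialylation.

Add an untreated control and a 20 mM sorbitol control for osmolality. In triplicate, that's 24 flasks, with 30 mL in each 125 mL flask. Make filtered 0.5 M stocks, dose on day 3 (or the day after transfection), and match volumes with water.

Keep glucose around 2 to 4 g/L, because it competes with mannose and galactose for uptake. Track growth, lactate and titer, and harvest everything on the same day, above 80% viability, as dying cells release enzymes that trim glycans.

Purify the enzyme, then measure specific activity and released glycans by HILIC with fluorescence and MS. Test this on existing material first, since phosphorylated glycans are easily lost in cleanup or on steel surfaces.

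Repeat any hits, combine them, and confirm with a cell uptake assay with and without free M6P. If galactose does little, add 1 µM manganese. Before dropping galactose or mannose, try it in place of 20, 40 and 80% of each glucose feed by mass, without letting glucose run out, since one dose may be too little relative to glucose. This has mixed results in CHO and may not carry over to HEK293, so check it alongside the single dose. If M6P stays low, coexpressing GlcNAc-1-phosphotransferase is a better bet than more sugar.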